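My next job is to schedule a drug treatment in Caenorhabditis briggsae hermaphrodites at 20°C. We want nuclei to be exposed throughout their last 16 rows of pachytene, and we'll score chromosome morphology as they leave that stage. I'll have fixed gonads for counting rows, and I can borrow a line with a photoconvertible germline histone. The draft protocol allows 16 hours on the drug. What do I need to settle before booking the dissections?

First I should time marked nuclei across those particular rows. The draft assumes one row per hour, and germline nuclei can slow as prophase advances. In C. elegans they drop from about 1.2 rows per hour leaving the transition zone to 0.8 from mid-pachytene and 0.57 late on. Mid-to-late pachytene there takes about 1.5 times what the rule predicts. I don't know whether C. briggsae does the same, but a similar pace would turn my 16 hours into about 24, and the nuclei I scored would have missed the start of the intended window.

I'll photoconvert a band 16 rows before the end of pachytene in at least five gonads, under our treatment conditions. After 10 hours I'll recount from that same end and divide the rows moved by ten. In other worms I'll mark a band nearer the end and time the remaining stretch.

For each stretch, hours = rows ÷ local rate. I'll add the two times, allow for the drug to take effect, and book the dissections from that total.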